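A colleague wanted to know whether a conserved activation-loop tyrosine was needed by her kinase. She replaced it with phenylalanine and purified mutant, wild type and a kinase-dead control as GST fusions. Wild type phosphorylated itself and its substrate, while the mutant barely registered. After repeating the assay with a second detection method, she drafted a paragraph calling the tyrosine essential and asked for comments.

Her draft should say, provisionally, that the mutant is nearly inactive as a GST fusion. A conservative mutant can fail with GST yet work with MBP, even when wild type works with both. Her positive control cannot exclude this, and changing the detection method only measured the same construct again.

Her most useful next step is to prepare all three proteins with both tags in parallel, removing the tag from a portion of each. She should measure autophosphorylation and substrate phosphorylation at equal molar kinase concentrations, within the linear range. For each format, relative activity is (mutant rate − dead rate) / (wild-type rate − dead rate).

Values consistently near zero support a requirement in vitro, while consistently retained activity means the substitution is tolerated. If formats disagree beyond the variation between independent preparations, she should report a construct-dependent effect and examine aggregation, stability and activation-loop phosphorylation.

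Evidence for such reversals is thin, and neither tag is known to be the more faithful. The comparison will show whether her own mutant is affected.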